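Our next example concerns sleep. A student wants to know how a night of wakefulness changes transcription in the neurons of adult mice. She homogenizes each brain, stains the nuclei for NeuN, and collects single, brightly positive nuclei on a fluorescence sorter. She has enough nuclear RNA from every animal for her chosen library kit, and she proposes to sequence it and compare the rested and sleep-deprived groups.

Ordinarily, we sequence the neuronal fraction as collected, which can mislead when that fraction is merely whatever escaped a depletion column. Poorly labeled endothelial cells and oligodendrocytes can escape too. Laboratories differ in how much of this they see, so anyone using such columns should check markers before adding CD31 or anti-O4 beads. But notice how our student chose her material. Each nucleus had to display a neuronal marker, so unlabeled nuclei were discarded. Extra depletion has no role here. She should make her routine post-sort purity check and sequence as proposed.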